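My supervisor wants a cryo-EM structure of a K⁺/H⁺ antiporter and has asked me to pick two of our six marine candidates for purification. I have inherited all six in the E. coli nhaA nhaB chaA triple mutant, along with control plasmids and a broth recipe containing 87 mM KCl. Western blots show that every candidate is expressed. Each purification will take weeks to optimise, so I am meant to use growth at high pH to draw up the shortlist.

My shortlist depends on growth meaning transport. With that KCl, the host manages pH 8.0 unaided, so I could purify the wrong protein. At pH 8.5, I could discard the right one.

I will leave KCl out, buffer at pH 8.0 with 100 mM HEPES–Tris, and take OD600 at 24 hours. These conditions are only lightly tested, so I need my known K⁺/H⁺ antiporter to rescue while the vector and Na⁺(Li⁺)-only strains fail, with everything growing at pH 7.0. Growers get a vesicle assay before purification, and the rest get another try with KCl.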